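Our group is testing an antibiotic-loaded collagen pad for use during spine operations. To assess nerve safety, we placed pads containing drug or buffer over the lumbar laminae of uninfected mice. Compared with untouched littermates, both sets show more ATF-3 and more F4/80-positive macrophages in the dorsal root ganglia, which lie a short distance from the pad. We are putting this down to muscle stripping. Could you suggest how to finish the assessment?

Every mouse you operated on received collagen. Buffer-soaked collagen can bring macrophages into nearby ganglia, probably without touching them, while dissection alone can elicit the same ATF-3 response with less accumulation. That marker therefore cannot pin the cells on muscle stripping.

Include mice with identical stripping and no pad. Compare ATF-3 around day 1, then subtract their day 7 macrophage density in ganglion and nerve from that of buffer-pad mice. An excess despite comparable ATF-3 points to the soaked pad. The precedent is slim and comes from rats, so check it this way before assigning a cause.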